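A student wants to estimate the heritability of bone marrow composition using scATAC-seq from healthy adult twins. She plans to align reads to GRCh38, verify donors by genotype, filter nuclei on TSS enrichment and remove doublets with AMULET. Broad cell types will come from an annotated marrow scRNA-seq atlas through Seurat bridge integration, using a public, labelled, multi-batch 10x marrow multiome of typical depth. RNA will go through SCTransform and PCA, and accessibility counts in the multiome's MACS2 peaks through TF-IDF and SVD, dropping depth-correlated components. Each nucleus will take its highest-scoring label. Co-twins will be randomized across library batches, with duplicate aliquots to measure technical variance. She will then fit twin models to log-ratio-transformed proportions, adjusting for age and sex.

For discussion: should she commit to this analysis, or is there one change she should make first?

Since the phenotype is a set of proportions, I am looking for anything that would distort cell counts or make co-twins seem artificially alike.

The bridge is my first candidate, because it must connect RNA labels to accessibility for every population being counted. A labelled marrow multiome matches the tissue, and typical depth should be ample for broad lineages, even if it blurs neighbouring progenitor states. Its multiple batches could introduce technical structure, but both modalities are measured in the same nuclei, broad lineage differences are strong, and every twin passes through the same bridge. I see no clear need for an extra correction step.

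The features going into that bridge are a separate question. Do peaks label single nuclei best at typical depth? They preserve enhancer detail, but their counts are mostly zeros, whereas gene-level sums are coarser and steadier. I cannot settle that trade by argument. What has been found experimentally in healthy marrow is that gene activity gives lower broad-type error, even with a bridge. The evidence is limited, but it matches her tissue, and labelling errors feed directly into her phenotype.

I would have her keep the bridge and switch to gene activity, checking the gain first. She should count fragments over each gene body plus 2 kb upstream, with identical definitions and normalization for multiome and twins. Next, she should compute the bridge's ATAC reduction from that matrix and project queries into it. For the check, she should map atlas and multiome labels to common categories, use each batch as the bridge in turn, and predict the others from ATAC alone. She can then compare mean per-type misclassification against the peak pipeline, and label the twins with gene activity unless peaks do better.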